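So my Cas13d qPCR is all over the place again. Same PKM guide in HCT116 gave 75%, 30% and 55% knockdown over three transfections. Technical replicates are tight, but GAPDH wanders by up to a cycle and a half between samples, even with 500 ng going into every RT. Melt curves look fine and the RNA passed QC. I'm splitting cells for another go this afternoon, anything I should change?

Change the normalization first. A 1.5-cycle shift in GAPDH is nearly threefold, enough by itself to turn 75% knockdown into 30%. GAPDH is also a risky reference when you're perturbing glycolysis, so use the geometric mean of two or three others, such as TBP, PUM1 and RPLP0. You can run those on your existing cDNA today and may rescue all three experiments.

Look at which way the Cts move. If all the references wander together regardless of guide, suspect RNA input or RT efficiency, which tight qPCR replicates don't test. DNase-treat, quantify by Qubit and reverse transcribe everything with one master mix. A fivefold cDNA dilution should add about 2.3 cycles, and noticeably less suggests inhibition. If only GAPDH moves, just drop it. If the references consistently come up later with the PKM guide, suspect collateral cleavage, which is plausible with such an abundant target even when RNA passes QC.

Variable transfection is the other likely contributor, since untransfected cells cap the knockdown you can measure. This afternoon, count the cells and seed about 200,000 per well in a 12-well plate, aiming for 60 to 70% confluence at transfection. Plate triplicates for PKM, non-targeting and mock, plus spare wells to measure a fluorescent marker by flow. Include a set at half the Cas13d dose and, if you have it, dead Cas13d with the PKM guide. Use the same plasmid preps throughout and harvest at a fixed 48 hours, with the same feeding schedule, because both PKM and GAPDH respond to crowding and hypoxia. At lysis, add spike-in RNA in proportion to cell number so that you can see any global loss.

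If knockdown tracks the percentage transfected, sort or select the cells, or move to a stable inducible line. If the references fall only with active enzyme and the PKM guide, use the lower dose, and fall back on hfCas13d or siRNA if that isn't enough.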